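Injecting the protein LIF is meant to restore implantation in mice lacking adequate uterine glands. If their progesterone response is also weak, the uterus matures late, and treatment on the usual day wrongly suggests that rescue is impossible.

A light-emission assay gauges the vigour of neutrophils in stimulated blood. Horse samples peak much later than reported for several other mammals, for unknown reasons, so borrowing those species' recording time understates their response.

Both let a quicker case decide when to judge.

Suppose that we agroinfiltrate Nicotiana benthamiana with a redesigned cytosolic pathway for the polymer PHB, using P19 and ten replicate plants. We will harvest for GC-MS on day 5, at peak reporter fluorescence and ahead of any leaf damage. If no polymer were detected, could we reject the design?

This test also takes its timing from something fast, which leaves lateness indistinguishable from failure. The reporter stands where the normal mouse and the other mammals stood, and PHB where the mutant and the horse did. We could be rejecting a sound design.

Even functional cytosolic pathways can give no detectable PHB at days 3–5, probably because polymer accumulates slowly. Since expression also fades here, re-infiltrate the same areas on day 5 and harvest on day 13, noting damage as it stands then. Include pathway-free controls and a known working construct, and count a blank against the new design only if that construct gives quantifiable polymer above the controls.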